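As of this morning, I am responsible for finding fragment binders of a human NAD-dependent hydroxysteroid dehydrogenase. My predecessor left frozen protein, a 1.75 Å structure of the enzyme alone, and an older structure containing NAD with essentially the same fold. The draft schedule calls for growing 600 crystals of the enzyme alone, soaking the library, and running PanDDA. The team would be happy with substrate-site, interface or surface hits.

The decision that matters most comes before any soaking. PanDDA treats deviations from the average map as events, and loops deprived of NAD may deviate in a different way in every crystal. I could collect 600 excellent datasets and get mostly false events. I will therefore plan on co-crystals with saturating NAD. That costs me a pocket shared by many enzymes, where selectivity would be difficult anyway.

First, I will reopen both structures and examine the cofactor loops, since the shared fold tells me little about them. Missing residues, weak density or elevated B-factors without NAD would confirm my choice. An ambiguous answer also leaves me using NAD.

Second, I will bring the protein to 20 mg/ml with 5 mM NAD before dispensing drops. I need free NAD in the drop, L, to give L/(L + Kd) above 95%. Leaving the mixture on ice for 15–30 minutes is just insurance.

Third, I will keep steroids and inhibitors out, because they would block sites I want to explore.

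Fourth, I intend to soak for 24 hours at 100 mM fragment and 10% DMSO, so I will rehearse with solvent alone. The NAD density and ordered loops must survive. If NAD fades, it goes into the soak too.

Fifth, I will schedule a PanDDA pilot with about 40 solvent-only crystals plus some fragment soaks. I am generalizing from little evidence, and this is my check. Loops that light up repeatedly without fragments indicate heterogeneity. I will build anything missing from the ground-state model, including the termini, and switch protein state if the events continue.

Sixth, I will study leftover density around convincing fragments, which may have stabilized a real alternative conformation.

I would return to the empty enzyme only to target the NAD pocket or after a clean pilot of that form, perhaps clustering its datasets by conformation. Either way, I will promise no hit rate, and claims of inhibition must wait for an assay.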